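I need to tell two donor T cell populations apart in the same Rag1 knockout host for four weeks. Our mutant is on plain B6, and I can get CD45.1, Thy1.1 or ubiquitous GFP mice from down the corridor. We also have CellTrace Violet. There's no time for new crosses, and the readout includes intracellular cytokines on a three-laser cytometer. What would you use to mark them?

I'd use the CD45.1 mice as your wild-type donors and leave the mutant as it is, since plain B6 is CD45.2. Both markers are stable through division and stain well alongside intracellular cytokines. Your Rag1 hosts are presumably CD45.2 too, but they have no mature T cells, so any real CD45.2 T cell is mutant.

The catch is that host NK cells and innate lymphoid cells make cytokines and can contaminate the mutant gate. Gate on live singlets, then TCR beta or CD3, then CD4 or CD8, before plotting CD45.1 against CD45.2. An uninjected host will show you the background. Stimulation lowers surface TCR and CD4, so stain CD3 and CD4 after permeabilization if separation is poor.

Purify both populations identically from age- and sex-matched donors, mix 1:1, and inject about 1 to 2 million total T cells intravenously, avoiding male cells in female hosts. Run some leftover mixture on the cytometer so you can normalize to the true input ratio. Include a matched group given wild-type B6 (ideally the mutant's littermates) and CD45.1 cells, and judge the mutant against that baseline for CD4 and CD8 separately. In CD45.2 Rag1 hosts, CD45.1 CD8 cells can outcompete even wild-type CD45.2 cells while CD4 cells stay even, mimicking a CD8 defect in your mutant.

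At harvest, stimulate for four hours with 50 ng/mL PMA, 500 ng/mL ionomycin and brefeldin A, then do the viability and surface stains before fixing. Assuming violet, blue and red lasers, a workable panel is CD45.1 FITC, CD45.2 PerCP-Cy5.5, CD3 BV421, CD4 BV510, CD8 PE-Cy7 and a near-infrared fixable viability dye, leaving PE and APC for cytokines.

Thy1.1 is a good second choice if those mice are better matched in age or sex, though host innate lymphoid cells express Thy1.2, so the same gating applies. GFP comes last because it can leak or fade with fixation and permeabilization, and it leaves the mutant identified only by being negative. CellTrace Violet will dilute out in the rapidly dividing cells long before four weeks, so save it for comparing proliferation in a separate cohort at days three to seven.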